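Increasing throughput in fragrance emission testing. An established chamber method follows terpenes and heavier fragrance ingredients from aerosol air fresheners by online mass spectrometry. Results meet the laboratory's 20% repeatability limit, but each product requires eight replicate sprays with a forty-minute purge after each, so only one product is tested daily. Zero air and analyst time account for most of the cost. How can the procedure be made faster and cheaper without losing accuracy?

Start by cutting the replicates, then shorten the purge and automate the sequence. Four sprays with twenty-minute purges would reduce purging from 320 to 80 minutes per product, which could allow two or three products daily.

1. Use existing results to set the replicate count. Recalculate past products from their first three, four and five sprays and compare with all eight. With a single-spray relative standard deviation of 10%, four sprays give a 95% confidence interval of about ±16%, whereas at 20% you need about seven to stay within ±20%. Keep eight for variable products, and check how your limit is defined.

2. End each purge on the measured signal. Proceed when the slowest-clearing ingredient falls below about 1 to 2% of its peak, and subtract a fresh baseline for each spray. Keep a full purge and blank between products, where carryover matters most.

3. Reduce surface holdup. Heavier ingredients usually set the purge time, so use short, heated, inert sampling lines and replace a foil liner where droplets land. Keep the chamber temperature unchanged during measurement, since it affects the result.

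4. Automate spraying, valve switching and integration. A mechanical actuator also reduces variation and allows unattended runs. Keep shaking consistent and weigh the can, since results per gram released are often tighter.

5. Use cheaper air for most of the purge. Oil-free compressed air through activated carbon and a particle filter is often adequate, followed by a short zero-air finish. Check its blank, match the humidity and make sure it is free of ozone, which consumes terpenes.

Validate against the present method using three products, including the most persistent fragrance, with an agreed bias limit such as 10%. Results that climb with spray number mean the purge is too short. If heavy ingredients really need forty minutes, alternate two chambers on one spectrometer, which raises throughput although it saves no air per test.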